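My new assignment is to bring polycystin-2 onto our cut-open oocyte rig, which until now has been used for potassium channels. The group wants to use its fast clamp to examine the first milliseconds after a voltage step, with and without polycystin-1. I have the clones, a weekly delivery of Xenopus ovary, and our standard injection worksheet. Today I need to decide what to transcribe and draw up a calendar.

The customary route is to record after two or three days and, if wild type is flat, switch to the gain-of-function mutant F604P. That abandons the real channel too soon. Even 90 ng of wild-type mRNA yields nothing detectable on days 3–5, yet it can yield a measurable current on day 7. Slow buildup at the surface might explain this, though that is unproven, and I can't expect a faster clamp to shorten the wait.

The switch would also spoil our comparison. With an immunoglobulin kappa signal peptide, polycystin-1 about doubles wild-type current and surface expression, whereas F604P loses inward current and gains no surface expression.

So I'll prepare wild-type RNA at 1.8 µg/µL, deliver 50 nL per cell, and mount the oocytes a week later in buffered external solution with 100 mM sodium and no added calcium. I'll need many spares, plus water-injected cells of equal age. Co-injecting D643K at 1:1 should suppress any real PC2 current. The recipe comes from a single group's two-electrode work, so I'll verify expression that way before clamping a smaller membrane area.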